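An electrophysiologist would naturally assume that a chloride channel mutated to keep its slow gate open shows only fast gating. I read that the Y512A mutant of CLC-0 still closes that gate frequently. The briefer closures pass for fast ones, dragging down the apparent open probability.

Yeast geneticists meet something similar with an enzyme whose active site is disabled. Strongly expressed, it can stop growth just as the normal enzyme does, probably through a trace of remaining catalysis, and so catalysis seems irrelevant. In each case the label promises none, and the experiment is sensitive to some.

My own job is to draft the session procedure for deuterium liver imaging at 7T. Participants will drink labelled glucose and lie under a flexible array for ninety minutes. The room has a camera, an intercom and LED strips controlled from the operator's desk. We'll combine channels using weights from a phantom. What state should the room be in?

I notice that I'm about to accept a label too, and any activity it conceals would become part of my baseline. The desk control is my mutation: it removes the obvious function, light, while the power supplies may carry on. They are the likely reason that unlit rooms can be noisy at 46 MHz. I'd get poorer metabolite maps and think that was the coil's limit. Unlike long gate closures, steady noise can't be snipped out afterwards, so I have to stop it at its source.

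That means isolating the lighting at its breaker. I'll ask facilities to label it, checking the technical room, and to confirm that we may switch it without losing safety systems. The benefit varies by room, so I'll repeat receive-only phantom scans with lights on, off at the desk and off at the breaker. Only the third can reveal noise shared by the others. Unless the desk matches it, we'll warn the participant, open the breaker, confirm that we can monitor them, and restore it before bringing them out. The phantom weights get measured with the breaker off too.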